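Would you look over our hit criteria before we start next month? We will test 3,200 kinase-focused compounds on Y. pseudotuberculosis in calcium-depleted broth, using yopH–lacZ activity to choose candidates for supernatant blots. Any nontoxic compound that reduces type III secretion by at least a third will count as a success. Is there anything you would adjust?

Your threshold of one third falls within the range that a yopH reporter can miss. Secretion can be 30–50% lower with no visible change in promoter activity, so compounds that meet your definition could be rejected before any blot.

Switch to a YopM–β-lactamase strain, pellet the induced cultures, and test the supernatants with nitrocefin. Judge decreases against replicate DMSO wells, weed out toxic compounds and β-lactamase inhibitors, and verify several secreted proteins by gel. Run that assay as the first pass on all 3,200 compounds.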